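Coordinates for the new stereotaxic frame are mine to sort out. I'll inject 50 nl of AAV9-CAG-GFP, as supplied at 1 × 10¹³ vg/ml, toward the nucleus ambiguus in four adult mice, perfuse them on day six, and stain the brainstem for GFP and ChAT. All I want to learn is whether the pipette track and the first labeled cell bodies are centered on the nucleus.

Does the dose need rethinking? AAV in this part of the medulla can cause sudden toxicity, but experience puts it two to three weeks after injection. That matters when mice are kept three or four weeks for axon tracing, and for such a job I'd start with diluted virus and watch them daily to the end. These mice will be perfused on day six, well before that window opens. I'll use the stock as supplied, provide ordinary postoperative care, and see where the injections land.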